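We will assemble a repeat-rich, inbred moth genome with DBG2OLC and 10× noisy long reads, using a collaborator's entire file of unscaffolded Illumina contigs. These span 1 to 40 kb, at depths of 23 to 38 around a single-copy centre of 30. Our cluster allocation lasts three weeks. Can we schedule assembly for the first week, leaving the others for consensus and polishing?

Review: Adopting a whole file as signposts for joining reads gives me pause, since ambiguous or spurious signposts can misdirect the joins. With DBG2OLC, overly deep contigs probably tie unrelated reads together, while shallow or tiny ones contribute little. Removing them after plotting depth against length can improve both N50 and total length, even at the cost of some 40% of contig bases.

That requires such contigs to be present, however. The starting filter here would keep lengths above 300 bp and depths from 15 to 45, and every contig in this file already qualifies. Filtered and unfiltered runs would have identical inputs.

No time need be reserved for that comparison. Start DBG2OLC in the first week with the whole file, use the same contigs for consensus, and polish with short reads.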